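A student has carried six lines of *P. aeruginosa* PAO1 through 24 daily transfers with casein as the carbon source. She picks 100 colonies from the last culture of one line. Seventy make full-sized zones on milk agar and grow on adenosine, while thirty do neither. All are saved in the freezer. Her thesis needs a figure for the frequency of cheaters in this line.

**1. Most people would first count the colonies without zones and report 30%. Why might that be too low?**

Neither test detects loss of RpoS. Milk mainly shows LasB endoprotease activity, and adenosine shows LasR function. Living on casein also takes the secreted aminopeptidase PaAP, which needs RpoS as well as LasR. An rpoS mutant passes both tests yet relies on other cells for that enzyme. Such mutants can approach a quarter of the population, so her seventy positives remain unresolved.

**2. How should she recount?**

She should replicate fresh colonies of all isolates at 37°C, beside wild-type, lasR and rpoS controls, onto these media:

- Quarter-strength LB agar with 4% skim milk is read at 18 hours.
- M9 agar with 0.1% adenosine as the only carbon is read at 48 hours.
- Ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) as the only nitrogen is read at 24 hours. This plate exposes rpoS mutants.

Faint growth is negative. In that order, +/+/+ suggests a cooperator, +/either/− an rpoS-type cheater, −/−/+ a lasR-type cheater and −/−/− a doubly deficient cheater. She adds the three cheater classes and divides by 100, lists +/−/+ separately as intermediate, and repeats anything else.

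**3. What would make those assignments convincing?**

NAG is an unexplained proxy with little validation, so she must check every class, cooperators included. Partial mutants can pass on agar, so doubtful isolates and some positives go into liquid NAG at OD600 0.05. After 18 hours, wild type should exceed 1 and null mutants should stay below 0.1.

She then sequences rpoS, lasR and psdR in representatives and grows them on casein for 24 hours, both alone and, marked, at 1:99 with a cooperator. The partners should match at psdR, since its mutations improve peptide uptake without cheating. With m = ln(final CFU/initial CFU)/time, cheating means low m alone and m(isolate)/m(cooperator) above 1 together.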